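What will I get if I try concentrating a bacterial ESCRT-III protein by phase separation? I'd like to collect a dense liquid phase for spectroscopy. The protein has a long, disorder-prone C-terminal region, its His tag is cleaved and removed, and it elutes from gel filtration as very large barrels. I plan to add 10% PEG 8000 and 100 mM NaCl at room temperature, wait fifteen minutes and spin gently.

Best answer. People usually blame the tag for odd phase behaviour, but yours is gone.

I'd pay more attention to the fact that the protein arrives already polymerised. A segment that is mobile in a single chain may be folded and pinned down once that chain joins a complex. With those segments occupied, crowded complexes tend to aggregate, probably because they can't make the loose, exchanging contacts that hold a liquid together.

So expect a pellet of clumped barrels. You could easily record its spectrum as that of a condensate, or notice that it's solid and decide that the protein has no liquid phase.

To get droplets, release the subunits before they see crowder or salt. Make a premix of 64 µM protein in 4 M urea, and combine it with the same volume of 20% PEG, 200 mM NaCl and 2 M urea, using 20 mM HEPES at pH 7.6 for both. Don't leave urea out of the second solution, because the final sample needs 3 M. Check by light scattering and circular dichroism that this dissociates your barrels without unfolding the core, allowing for a modest loss of helix.

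Confirm that you have spheres before you spin anything. Finally, try an assembly-defective mutant with PEG and salt alone. Droplets there would indicate that urea works by disassembly, and would give you a urea-free sample for your spectra.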